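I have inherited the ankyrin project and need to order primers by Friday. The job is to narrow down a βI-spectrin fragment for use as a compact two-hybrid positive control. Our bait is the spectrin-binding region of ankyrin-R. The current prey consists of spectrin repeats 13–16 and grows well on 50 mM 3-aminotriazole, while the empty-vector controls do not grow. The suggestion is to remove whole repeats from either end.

Repeats 13–16 lie far along the rod, so this prey contains neither calponin-homology domain. That matters because my worry with β-spectrin would be an inhibitory element carried inside every neatly bounded fragment. At the N terminus, the first helix of the second calponin-homology domain can suppress binding, and a weak prey there would call for a cut inside the domain. My fragment lacks that helix and already binds well. I have no suppression to relieve, so I will cut between repeats as suggested.

I will order primers for repeats 13–15, 14–16, 13–14, 14–15 and 15–16, placing the ends with a structure or alignment so that each three-helix bundle stays complete. Overlapping pairs preserve each junction, and I expect 14–15 to carry the ankyrin site.

Each construct will go beside the parent on a 3-aminotriazole series, with its own empty-bait control. I will blot any negatives before interpreting them. The smallest well-expressed fragment that gives reliable, bait-dependent growth will become our control.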